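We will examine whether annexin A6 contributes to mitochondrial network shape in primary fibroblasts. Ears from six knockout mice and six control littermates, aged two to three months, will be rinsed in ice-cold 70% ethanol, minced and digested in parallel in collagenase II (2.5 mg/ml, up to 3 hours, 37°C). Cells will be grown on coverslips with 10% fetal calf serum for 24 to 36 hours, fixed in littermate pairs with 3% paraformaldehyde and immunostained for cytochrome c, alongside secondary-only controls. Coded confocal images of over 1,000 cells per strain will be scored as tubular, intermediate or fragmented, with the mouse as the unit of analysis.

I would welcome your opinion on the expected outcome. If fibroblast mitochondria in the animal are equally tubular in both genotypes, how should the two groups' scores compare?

Let's ask what this scoring scheme assumes. It grew up on established, well-spread cultured cells, and it relies on flat cytoplasm, a comparable cell type and cytochrome c staying inside mitochondria. Our cells are only a day or so out of a tissue digest, so we should check how well they qualify.

First, we have isolation stress. Annexin A6 helps repair plasma membranes, so knockout cells might admit more calcium during mincing and digestion, and calcium promotes fission. Could we create a genotype difference that the animal never had? For that, the injury would have to persist in a sizeable share of the cells we score. But resealing takes seconds to minutes, other annexins share the job, and fragmented networks generally re-fuse within hours. Badly injured cells mostly fail to attach and are washed away. After 24 to 36 hours in serum, we would expect little of that difference to remain.

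Second, we have a mixed, still-settling culture. Ear digests can contain keratinocytes, chondrocytes and immune cells, and rounded cells are hard to score as tubular. This could shift the absolute percentages, but to separate the groups it would need a substantial genotype difference in cell mix or spreading. We have little reason to expect one with littermates digested in parallel and fixed in pairs. Scoring spread, fibroblast-shaped cells with retained cytochrome c, and recording how many we exclude, covers this reasonably. In such cells, the marker and fixation should outline the network well.

So, if the genotypes are equally tubular in the animal, we should expect similar scores, probably mostly tubular or intermediate, with ordinary mouse-to-mouse scatter and no consistent excess of fragmentation in the knockouts. The percentages will describe early cultures and needn't match those in the ear, but the comparison is sound as planned.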